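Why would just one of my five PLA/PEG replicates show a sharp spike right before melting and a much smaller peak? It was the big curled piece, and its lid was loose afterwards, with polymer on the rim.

The big piece most likely moved as it softened, pushed up the lid and leaked. A curled piece touches the pan in only a few places, so when it relaxes or slumps, the sudden change in thermal contact gives a sharp spike. Polymer that has lifted or escaped then exchanges heat poorly with the sensor, shrinking the measured peak. Moisture could have helped lift the lid, particularly with PEG present. PLA can show a real exotherm just before melting, but that would be rounder and should appear in the other replicates too.

Exclude this run, record the pan failure as the reason, and use the other four if they agree. Reweighing the pan will show whether material was lost, although an unchanged mass doesn't rule out movement.

Before running anything else, inspect the cooled sensor and cell for polymer, since residue can distort later scans. If you find any, clean it as the manufacturer directs and check the empty-cell baseline and indium. Also look over any runs made after this one.

For a replacement, cut a flat 3 to 5 mg piece from dry material, keep it clear of the rim, and crimp the lid firmly onto it. If the material always curls, use a few small pieces in a single layer. Avoid flattening it with heat, which would alter the crystallinity you want to measure.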